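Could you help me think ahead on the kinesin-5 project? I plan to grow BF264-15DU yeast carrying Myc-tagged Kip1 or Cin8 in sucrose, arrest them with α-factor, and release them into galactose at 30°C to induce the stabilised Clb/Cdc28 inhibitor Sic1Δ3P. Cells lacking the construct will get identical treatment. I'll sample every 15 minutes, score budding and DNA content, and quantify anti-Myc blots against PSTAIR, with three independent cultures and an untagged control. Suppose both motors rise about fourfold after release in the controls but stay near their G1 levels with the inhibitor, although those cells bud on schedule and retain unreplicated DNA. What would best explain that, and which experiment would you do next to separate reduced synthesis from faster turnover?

Sic1Δ3P blocks Clb/Cdc28 but spares Cln/Cdc28, so budding without replication shows that cells passed Start and the inhibitor worked. The best explanation is therefore that Kip1 and Cin8 accumulation requires Clb/Cdc28 activity, directly or indirectly. A strain peculiarity is unlikely, because this core circuitry is shared across laboratory backgrounds and your controls are matched.

Next, I would add cycloheximide at the same time after release to both cultures and follow each motor for roughly 90 minutes, normalising to its starting level. A shorter half-life with Sic1Δ3P would indicate faster turnover, plausibly through persistent APC/C-Cdh1 activity for Cin8. Unchanged half-lives would point to reduced synthesis, and parallel RT-qPCR would show whether transcript levels account for it.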